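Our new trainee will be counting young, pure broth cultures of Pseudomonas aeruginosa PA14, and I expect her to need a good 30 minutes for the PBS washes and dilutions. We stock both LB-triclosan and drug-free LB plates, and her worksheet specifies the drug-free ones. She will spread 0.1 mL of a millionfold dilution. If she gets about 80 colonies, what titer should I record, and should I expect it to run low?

Scaling her count upward to allow for the time in PBS would overstate the titer. That much PBS handling does cost P. aeruginosa colonies when it is followed by plating on LB-triclosan agar, but the loss requires both the buffer and the drug. Her worksheet uses drug-free LB, for which PBS is a suitable diluent, so expect ordinary counting scatter without that shortfall. Divide 80 colonies by 0.1 mL and multiply by one million. Record 8 × 10⁸ CFU/mL with no correction, and leave the worksheet as it is.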